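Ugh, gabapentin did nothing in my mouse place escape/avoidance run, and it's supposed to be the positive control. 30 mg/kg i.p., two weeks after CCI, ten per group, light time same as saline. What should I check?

My first suspect is the dose. In mice, 30 mg/kg is at the low end for gabapentin and often gives only partial relief, especially if testing starts soon after injection. But first look at whether your saline mice actually avoided the dark side, because that decides what to fix.

- If saline light time climbed over the session, the assay worked and you probably had too little drug on board. Try 60 and 100 mg/kg, freshly made, starting the test about 60 minutes after injection. Success means a smaller rise in light time than saline.

- If saline light time stayed low and flat, there was nothing to reverse. Confirm hypersensitivity by von Frey, since CCI varies a lot with ligature tightness, and set an inclusion threshold before dosing. If they are hypersensitive, dim the light until unstimulated mice spend roughly 20 to 40% of their time there. Then use a filament that reliably makes injured paws withdraw but barely bothers shams, every 15 seconds for 30 minutes, on the injured paw in the dark and the other paw in the light.

- If you compared whole-session averages, replot in five-minute bins. Avoidance builds gradually, so a difference may only show in the last 10 to 15 minutes. Look at individual mice too, as ten per group can easily miss a partial effect.

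- If you included females, check the saline climb within each sex. Females may not shift under a protocol that works in males, even with similar total light time, though how often is uncertain. If either sex stays flat, treat its drug result as inconclusive and adjust the protocol before pooling.

- If gabapentin mice crossed much less, a few sleepy animals parked in the light could be hiding an effect. That is less likely at 30 mg/kg, but count crossings as you approach 100.

Before repeating the whole run, give a few of these CCI mice saline, 30 or 100 mg/kg after a two or three day washout, and measure von Frey thresholds at 30, 60 and 120 minutes. That gives you a dose and test window in an afternoon. If even 100 does nothing, recheck the dilution and try a new lot, or switch to pregabalin at 10 to 30 mg/kg.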